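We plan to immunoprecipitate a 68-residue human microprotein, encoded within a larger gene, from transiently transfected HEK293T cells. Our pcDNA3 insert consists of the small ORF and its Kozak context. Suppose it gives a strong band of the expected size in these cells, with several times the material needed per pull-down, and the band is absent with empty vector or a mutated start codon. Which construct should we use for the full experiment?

The choice follows from what makes a band.

1. At an approximate steady state, the amount of protein is P = M × t / d, where M is the amount of mRNA, t is the average rate of protein synthesis per transcript, and d is the rate constant for protein loss. A band appears when P exceeds the detection limit.

2. An RNA measurement supplies only M. Abundant RNA with no band could therefore mean either low t or high d, and cannot by itself prove that a protein is unstable.

3. Construct design can decide whether P crosses the limit. In HEK293T cells, a plasmid carrying just the SEP53BP1 ORF and its Kozak context makes plenty of transcript but no detectable protein. Its full native leader, with the upstream AUGs mutated, rescues expression by a mechanism that remains unresolved. That makes such a leader the first thing to try when a similar ORF goes undetected.

4. Now apply this to the present case. The minimal plasmid already gives several times the required P, in the intended cells and by the intended delivery method. Whatever the separate values of M, t and d, their combination is sufficient.

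5. Next, ask whether the signal really represents P. Its absence with empty vector ties it to the insert, and its loss on mutating the start codon ties it to this reading frame. Both quantity and identity are thus accounted for.

6. Adding a leader would be an attempt to raise a yield that already meets the need, so recloning has no problem to solve.

Prepare enough of the existing plasmid for all replicates, scale the transfection in proportion to culture area, and harvest at the same time point. Save an input sample and process empty-vector cells alongside as the background control. Go ahead with the pull-downs using the minimal construct.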